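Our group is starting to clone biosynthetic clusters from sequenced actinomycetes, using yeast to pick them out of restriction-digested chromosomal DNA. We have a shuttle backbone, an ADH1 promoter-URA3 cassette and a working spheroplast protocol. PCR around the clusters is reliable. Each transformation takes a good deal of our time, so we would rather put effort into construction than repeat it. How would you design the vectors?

The customary design squeezes two 50 bp hooks between the promoter and URA3, and its weakness is that so little homology may recover nothing. That space holds roughly 130 bp at most. Switching to long arms without URA3 leaves you mainly with reclosed vector.

You can have both long homology and counter-selection by building this:

backbone – 1 kb left arm – promoter – unique cut site – URA3 – 1 kb right arm – backbone

After cutting, self-joined molecules express URA3 again, so 5-fluoroorotic acid (5-FOA) eliminates them. True captures lose the cassette and live. The arms need not be terminal to recombine.

Pick boundaries that spare the outer genes' upstream regions, and keep both arms on the target fragment, arranged as in the chromosome. Delete any stuffer from the cassette and any old cassette from the backbone. Give spheroplasts 0.1–0.2 µg linear vector and 2–4 µg digest, then select for the backbone marker on 1 mg/ml 5-FOA. Confirm clones by end and midpoint PCRs and by digestion. Supporting evidence is slim, so pilot one cluster first.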